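A flash of light fixes a drug analogue to its binding pocket. Excess parent drug ought to prevent this, so unprotected sites are usually struck off. With weak, greasy drugs, though, real sites can fail that test, possibly because both molecules fit together.

Now take sorting the outer layer of larval zebrafish hearts. Cells showing a muscle reporter are thrown away, although some true outer cells on the ventricle glow faintly with it, and nobody knows why. Both rules describe the ideal specimen and exclude its less tidy relatives.

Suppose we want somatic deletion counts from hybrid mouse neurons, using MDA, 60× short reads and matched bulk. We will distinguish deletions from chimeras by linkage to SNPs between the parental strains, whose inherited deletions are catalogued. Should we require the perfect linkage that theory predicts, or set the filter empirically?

Perfect linkage is another portrait of an ideal. One discordant read, like failed protection or a faint glow, would condemn a real case, and we would undercount.

In human cells at about 45×, mismapping and mis-clipping make enough deletion reads resemble reference to lose some 30% of true deletions. In our mice that is a suspicion, so take the empirical route. Compare recovery of phaseable inherited deletions with zero and then one violating read allowed on the deletion haplotype. If recovery rises, allow the one, still forbidding deletion reads on the other haplotype. Then fit each neuron's declining candidate rate against support, and demand just enough reads to bring estimated false calls below 10%.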